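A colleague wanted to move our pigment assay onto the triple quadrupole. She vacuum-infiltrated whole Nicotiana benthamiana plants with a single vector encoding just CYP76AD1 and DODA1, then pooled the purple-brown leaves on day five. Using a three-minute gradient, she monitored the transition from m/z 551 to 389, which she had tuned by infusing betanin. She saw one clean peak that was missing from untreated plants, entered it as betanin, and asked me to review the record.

The peak is more likely to be gomphrenin I. Her vector has no glucosyltransferase, so the plant decides where the sugar goes. In this host it appears to go mainly on position 6 of betanidin, possibly through a flavonol glucosyltransferase, whereas betanin carries it on position 5.

Her transition cannot tell these apart, because both give m/z 551 and lose glucose to give 389. Accurate mass or absorbance near 538 nm would not settle it either. She needs retention times against both compounds, so I recommend the following.

1. Obtain betanin and gomphrenin I standards. Beetroot extract locates betanin and isobetanin, and gomphrenin I can be isolated from Gomphrena globosa flowers.
2. Keep the untreated control, and add plants that also express a betanidin or cyclo-DOPA 5-O-glucosyltransferase. Collect several leaves separately on several days, since product proportions vary.
3. Grind the tissue frozen and extract it on ice with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid.
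4. Replace the fast run with a C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Confirm that the standards resolve before injecting samples.
5. Follow m/z 551.1 for the glucosides and 389.1 for betanidin, which may be too unstable to detect. A 389 signal beneath a 551 peak is probably a fragment. Also follow m/z 340.1 and absorbance at 470 nm for vulgaxanthin I, since yellow pigment can mask the red in an extract.
6. Assign the peak by retention time, then spike separate aliquots with each standard. The right one enlarges the peak without splitting it. The three-gene plants should give betanin and essentially no gomphrenin I.

Evidence for this expectation is limited, and the host enzyme is unidentified, so the record should say "betanidin glucoside" until she has checked. If she needs betanin, she should add a 5-O-glucosyltransferase, which should also give considerably more pigment.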